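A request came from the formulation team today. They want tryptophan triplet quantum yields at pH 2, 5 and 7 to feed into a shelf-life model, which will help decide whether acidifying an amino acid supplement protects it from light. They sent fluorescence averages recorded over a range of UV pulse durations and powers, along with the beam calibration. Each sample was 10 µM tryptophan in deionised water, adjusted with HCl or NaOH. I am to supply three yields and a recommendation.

These files could make acid look protective for the wrong reason. The yield depends on the depth of the triplet dip, and unbuffered tryptophan at pH 2 has an opposing rise at about 0.5–10 µs. It probably comes from light turning weakly emitting cations into brighter zwitterions, with sluggish proton exchange letting them accumulate. I would be passing on a hidden triplet as a low yield.

First, I need all three solutions remade in 40 mM HEPES, which is 9.53 g per litre, with the pH set before topping up. Someone will object that HEPES is meant for neutral solutions. I will explain that it evidently speeds proton exchange in acid too, by about fortyfold, leaving negligible distortion. It belongs in the other samples as well, since a weaker rise of uncertain origin occurs at intermediate pH.

Second, I will ask for a ladder of concentrations from 0 to 40 mM at pH 2 and full power. I will trust the medium when the rise has gone and the highest concentrations give matching shapes. A downward slope could still contain some of it.

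Third, we will collect 290 nm curves across roughly 5–90 kW/cm² at about 1% duty cycle, with deoxygenated samples to deepen the dip.

Fourth, I will run a global fit at each pH, covering the triplet, the 60–100 µs radical relaxation and one slower dark state. For build-up rate b and decay rate kt, the triplet amplitude is b/(b + kt) and its relaxation rate is b + kt.

Fifth, I will calculate the yield below saturation as b/(σΦ), where σΦ is the excitation rate. This equals the fluorescence lifetime times the intersystem crossing rate. The lifetime falls from about 3 ns towards 1 ns in acid, so the yield may really be lower there, and each pH needs its own lifetime.

My recommendation will wait for those data. It will note that a protonated triplet lasting about 26 ns escapes 100 ns pulses, so the team should also check photostability directly.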